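Beside the selection marker of the yeast plasmid pESC-LEU sits an easily missed transfer RNA gene. It reportedly hampers the insertion of a light-activated amino acid used to trap protein partners, though nobody knows how. Proteins that really touch can then appear not to.

Dengue researchers face something similar in mice lacking interferon receptors. A drug that works in normal cells can fail in these animals, possibly because it needs the missing signals. In both cases, the experiment takes the blame for a property of the stock.

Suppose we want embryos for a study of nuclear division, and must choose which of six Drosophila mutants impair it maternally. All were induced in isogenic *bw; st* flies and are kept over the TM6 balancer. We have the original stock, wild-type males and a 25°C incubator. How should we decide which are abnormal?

Any definition of abnormal will rest on an old stock, and stocks chosen for one convenience carry other traits unnoticed. Here the original flies, like the plasmid and the mice, bring their own handicap. Mutants could be picked for an inherited fault, or discarded for looking no worse than their ancestor.

Unmutagenized *bw; st* mothers can hatch only about half their eggs, the rest apparently arresting before the first mitosis ends. Unlike the plasmid, this stock offers no known gene to remove, so measure the defect. Mate mutants, parental females and mutant/TM6 sisters, which mask recessive faults, to wild-type males. Stain at least 150 eggs per cross with DAPI, fixed about 50 and 90 minutes after laying. Compare mitotic cycles with and without first-cycle arrests, and choose mutants that still lag behind both controls once those agree.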